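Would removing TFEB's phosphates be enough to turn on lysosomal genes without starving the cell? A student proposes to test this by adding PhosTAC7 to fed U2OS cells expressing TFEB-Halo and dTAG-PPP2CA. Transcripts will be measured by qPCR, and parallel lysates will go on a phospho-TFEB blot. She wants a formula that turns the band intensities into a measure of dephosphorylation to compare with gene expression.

The customary formula divides phospho-signal by a housekeeping band, which leaves target abundance in the answer. Write the phospho-signal as P = aLTf, where L is lysate loaded, T is TFEB per unit lysate, f is its phosphorylated fraction and a is a detection constant. Housekeeping normalisation cancels L but leaves Tf. The total-TFEB signal, summed over all bands and smear, is S = bLT, with its own constant b. Thus P/S = (a/b)f, and treated P/S divided by vehicle P/S gives relative phosphorylation for any target.

Here T really changes. PhosTAC7 and HDPIC lower TFEB-Halo dose-dependently in these cells, with no dephosphorylation shift. Unresponsive genes would therefore not answer her question.

Why is the protein lost? The cause is unknown. Covalent attachment might destabilise the fusion, or the compounds might reduce expression or harm cells regardless of attachment. Her decision is the same in each case.

She should use TFEB-dTAG and bromoTAG-PPP2CA with 100 nM BDPIC for two hours, include inactive H118Q phosphatase, and interpret the transcripts once a shift or lower P/S proves to require both compound and active enzyme.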